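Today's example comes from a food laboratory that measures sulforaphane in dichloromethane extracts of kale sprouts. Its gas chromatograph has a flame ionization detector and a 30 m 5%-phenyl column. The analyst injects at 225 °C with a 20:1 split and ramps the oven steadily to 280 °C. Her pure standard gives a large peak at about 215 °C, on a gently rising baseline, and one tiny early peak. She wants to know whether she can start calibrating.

A chromatogram records what leaves the column, which need not be what entered it. Sulforaphane tolerates a moment in a hot inlet, but minutes in a hot column can convert it to 3-butenyl isothiocyanate. Product formed in the inlet gives a sharp early peak. Product formed along the column smears into a hump before sulforaphane. So her tiny early peak cannot rule out a loss, and that rising baseline may be her missing analyte.

What should she change? She should stop the ramp at 150 °C, hold until sulforaphane has completely eluted, starting with 14 minutes, and only then heat to 280 °C. Cooling the inlet would gain little, because her settings typically cost under 1%.

Her detector gives no spectra, so she should check that the hump is missing from a solvent blank and disappears with the hold. The evidence for column loss is limited, and fast runs may suffer less. Comparing sulforaphane's response relative to an internal standard under both programs will show how much it matters on her instrument.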